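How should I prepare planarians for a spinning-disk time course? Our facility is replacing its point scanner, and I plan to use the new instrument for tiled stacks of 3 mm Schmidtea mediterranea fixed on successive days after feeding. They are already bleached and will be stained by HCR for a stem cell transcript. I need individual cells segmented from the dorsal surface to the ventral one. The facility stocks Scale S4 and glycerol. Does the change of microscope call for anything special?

A deep cell can be segmented only if reagents reach it and it ends up bright enough to stand out from background. That holds on any confocal, and a spinning disk lets through extra haze in thick tissue.

So incubate your worms in DEEP-Clear S1 for 30 minutes at 37°C, then wash in 5× SSC with 0.1% Triton X-100 before prehybridizing. Although S1 was made to remove pigment, it greatly improves brightness and evenness at depth in bleached animals too. The customary proteinase K digestion gets label inside but barely brightens cells, and combining the two is no better than S1 alone.

After hybridization, do four 30-minute washes in HCR wash buffer at about 23°C. Expect around threefold more signal than with warm washes. Stringency drops, so bring irradiated and no-probe controls.

Leave the Scale S4 on the shelf, as it destroys the signal. Your glycerol works at 80%, but ProLong Glass prevents drift during long tiled runs.

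This advice rests on one laboratory's experience. Plot cell intensity against depth on your instrument before committing the whole series.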